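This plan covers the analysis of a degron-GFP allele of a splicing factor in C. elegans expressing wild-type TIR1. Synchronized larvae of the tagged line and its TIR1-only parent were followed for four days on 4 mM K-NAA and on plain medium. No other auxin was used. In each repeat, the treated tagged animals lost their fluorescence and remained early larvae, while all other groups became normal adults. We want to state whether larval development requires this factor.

We will analyze the existing plates as they stand. A second auxin is needed when the first gives a weak or negative result, because IAA and K-NAA can produce different phenotypes despite similar GFP loss. Here the tagged animals arrested reproducibly and the controls were healthy, so there is no negative to challenge. Even normal growth on IAA would not overturn the finding. For each repeat, we will divide arrested animals by animals scored, report that fraction and the stage reached on K-NAA, and conclude that the factor is required.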